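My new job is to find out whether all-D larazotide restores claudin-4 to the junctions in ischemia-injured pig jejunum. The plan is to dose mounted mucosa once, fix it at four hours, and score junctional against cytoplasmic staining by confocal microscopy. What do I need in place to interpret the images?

I need to know how long intact peptide is present, or unchanged staining will be ambiguous. Even the D form loses its glycine ends here, lasting only about twice as long as the L form. Since labs report conflicting results, I'll check our baths by LC-MS across the four hours, running both forms with and without tissue. Their main fragments differ, so I'll follow the parents and trimming at each end. If the D parent persists, I'll keep the plan. If fragments replace it, I'll pick fixation times from its half-life and compare several doses instead of simply using more.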